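A short RNA sequence that behaves just like a "neutral" insert in a splicing reporter is easily dismissed as inactive. Yet the neutral insert may contain an overlooked motif that suppresses the splice site. The two can match because both are suppressors.

Psychologists risk the same error when they compare a procedure for inducing detachment with a nature video. Watching alone in dim light also makes people feel detached, possibly through passive immersion, and so the procedure seems weaker than it is. Each control has already travelled part of the treatment's road.

Consider a case from RNA biology.

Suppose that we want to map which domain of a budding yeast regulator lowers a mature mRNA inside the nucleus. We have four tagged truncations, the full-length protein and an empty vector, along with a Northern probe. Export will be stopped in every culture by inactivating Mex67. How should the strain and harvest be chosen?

Empty vector corresponds to the insert or the video, because those cells also undergo export arrest. Should arrest alone remove most of the message, active and dead truncations will give similarly faint bands, and the domain will be missed. Choosing another empty vector won't help, since the activity comes from the block.

Retained mature mRNA can be degraded by the nuclear exosome, so combine the block with loss of its Rrp6 nuclease, using mex67-5 rrp6Δ. Grow at 25°C, shift to 37°C, and pilot harvests around one hour, seeking ample spliced RNA in the control after old message has largely decayed. Not every laboratory sees this depletion. Before scoring truncations, verify that the deletion raises the control band and that full-length regulator brings it down.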